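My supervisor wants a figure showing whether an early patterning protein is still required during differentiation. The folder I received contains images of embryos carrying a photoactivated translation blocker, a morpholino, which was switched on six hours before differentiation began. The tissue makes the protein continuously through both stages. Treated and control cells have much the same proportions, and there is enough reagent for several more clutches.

I cannot label this "not required" yet. Six hours after activation, the cells may still have been living off protein made beforehand, since depletion can take roughly a day. I will rerun the experiment with the light given at differentiation onset minus 22 hours, plus neighboring times six hours apart. The latest exposure that yields a clear defect and preserves patterning goes into the figure. The true delay is poorly established and depends on the protein, so any negative panel needs a stain showing that it was absent when differentiation began.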